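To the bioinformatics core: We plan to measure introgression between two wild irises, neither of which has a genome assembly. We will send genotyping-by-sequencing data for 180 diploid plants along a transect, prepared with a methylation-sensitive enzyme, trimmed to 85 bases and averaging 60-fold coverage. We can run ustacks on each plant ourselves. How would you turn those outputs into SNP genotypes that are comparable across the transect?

The delicate part is deciding which locally defined loci are the same across samples. A procedure that misses those correspondences still produces a tidy table, only with much of the common ground removed. High coverage offers no guarantee, possibly because error variants accumulate until a single sequence passes for a repeat family.

For your irises, the default would be cstacks, and it can quietly lose most shared tags, especially well-covered ones. You would have fewer markers with which to detect short introgressed segments, and might attribute the gaps to species divergence.

We propose clustering the consensus sequences with ustacks itself. We will name each uniquely by plant, pool them in a FASTQ file with constant high qualities, and use `-m 1 -M 2 -N 4`. Tags must occur in half the plants. Since support for this approach is limited and involves older software, we will run cstacks alongside it and check that nearly all its shared tags reappear.

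We will then compare retained tags with blastn and keep one per group at 98% identity or more. Without that step, a hybrid's two alleles can map to different references and its heterozygosity vanishes. Bowtie 2 alignment and GATK calling will follow, with about eight reads required per genotype.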